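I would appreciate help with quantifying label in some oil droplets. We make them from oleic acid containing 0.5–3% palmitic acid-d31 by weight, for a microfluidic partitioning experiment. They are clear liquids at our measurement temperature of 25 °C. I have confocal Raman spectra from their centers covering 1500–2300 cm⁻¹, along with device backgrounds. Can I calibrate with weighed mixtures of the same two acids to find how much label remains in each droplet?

Yes, those are the right standards. Mixtures of these acids become poor references when they stand in for ordered lipid, such as the droplets in palmitate-loaded cells. Palmitic-rich blends seem to mix incompletely, and liquid blends lack the narrow C–D band, so phospholipid references are used there. Your droplets are clear, oleic-rich liquids made of the very substances in your standards, so an ordinary concentration calibration applies.

1. Weigh out standards containing 0, 0.5, 1, 1.5, 2, 2.5 and 3% palmitic acid-d31 in oleic acid. Warm gently to dissolve, mix well and let them return to 25 °C.
2. Measure them as liquids, with the objective, laser power and spectral settings used for the droplets. Record several positions in each to establish repeatability.
3. Subtract the appropriate background and a local linear baseline from every spectrum. Keep the focus well inside the oil, since any surrounding water contributes near 1640 cm⁻¹.
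4. Integrate the C–D region from 2000 to 2300 cm⁻¹ and the oleic C=C band near 1655 cm⁻¹. Divide the first area by the second to obtain R. This cancels most variation in laser power and collection efficiency.
5. Fit R = km + c, where m is the weighed mass ratio of palmitic acid-d31 to oleic acid. Check that the residuals show no trend.
6. For each droplet, calculate m = (R − c)/k. The weight percentage of label is 100m/(1 + m).
7. Prepare one more mixture independently and treat it as an unknown to check accuracy. Use the scatter of your blank and lowest standard to decide how little label you can quantify.

Report each droplet's concentration with its calibration uncertainty, and list weaker signals as below the quantification limit. Comparing these values with the starting oil shows how far the label concentration has fallen.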